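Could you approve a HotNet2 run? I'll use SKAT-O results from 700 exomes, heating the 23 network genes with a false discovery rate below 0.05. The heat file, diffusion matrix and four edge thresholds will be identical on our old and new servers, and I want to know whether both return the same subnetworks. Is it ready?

You have a significance gate ahead of the network step, and gates drawn around obvious positives shut out the less obvious ones. Microbiologists who count only blue-green Pseudomonas aeruginosa colonies from wastewater on one selective agar miss the brown-tinged majority in that way.

This does harm when the answer depends on what was excluded. In gene discovery it does, because HotNet2 can't rescue unheated causal genes. There one heats genes with q < 0.5, or the top 20 if fewer pass, without padding to 50.

You, however, are asking whether two servers agree. Any causal genes you omit are missing equally from both, and 23 genes are enough to run. Go ahead with your list, and compare subnetwork membership at each threshold.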